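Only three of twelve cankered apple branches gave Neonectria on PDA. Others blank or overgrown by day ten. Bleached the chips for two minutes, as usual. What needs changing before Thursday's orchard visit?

My best bet is that you need to change where the chips come from and bleach the wood before cutting it small. Neonectria is most recoverable at the advancing edge of a canker. Old centres yield faster saprophytes, while two minutes in bleach can kill the fungus throughout a thin chip, which could explain your blanks.

For Thursday's samples, I'd do the following:

- Choose young, expanding cankers on living branches, and take about 10 cm of healthy wood on either side. Disinfect the secateurs between cuts, bag branches separately, keep them cool and plate within a day or two. Ask about recent fungicides and wound paints.
- Treat intact 2 to 3 cm segments in about 1% sodium hypochlorite for one minute, rinse three times in sterile water and dry thoroughly. Check the bleach label, since stock strengths vary.
- Peel back the bark with a sterile blade and cut 3 to 5 mm chips where brown tissue meets healthy wood. Splitting the branch helps, because staining can extend beyond the visible canker. Take eight to ten chips per canker, with four or five per plate.
- Use PDA with streptomycin at 100 mg/L to suppress bacteria. Put half the chips on water agar or quarter-strength PDA, where competing moulds grow more sparsely.
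- Incubate at about 20 °C, check daily from day three and transfer hyphal tips early. Keep blank plates for three weeks.

If you still have the branches, compare your usual method with this one on the same cankers now, though you may not have a result by Thursday. Otherwise, split the new samples between both methods.

Take a hand lens and look for creamy white spore pustules or red perithecia. Conidia streaked on antibiotic water agar and picked as germlings the next day often give the easiest clean culture. A few days in a damp chamber can bring on sporulation. If good margins still yield nothing, use N. ditissima PCR and consider Neofabraea, Diaporthe or fire blight.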